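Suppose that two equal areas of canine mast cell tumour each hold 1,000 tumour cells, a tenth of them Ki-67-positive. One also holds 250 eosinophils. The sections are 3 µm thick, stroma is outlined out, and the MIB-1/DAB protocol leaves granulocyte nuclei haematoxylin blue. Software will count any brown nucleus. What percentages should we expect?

A single label is being trusted in mixed company. That inflates a count if bystanders carry the label too, as often happens in these tumours when granulocytes stain weakly and nonspecifically. Restricting the count to strong nuclei then appears to help.

Here, however, the granulocytes stay blue and the stroma is excluded, so neither can add positives. Ordinary dilution applies. The first area gives 100 out of 1,000, or 10%, and the area with eosinophils gives 100 out of 1,250, or 8%. Count every brown nucleus as planned, and expect the same number of positives per mm² in both areas.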